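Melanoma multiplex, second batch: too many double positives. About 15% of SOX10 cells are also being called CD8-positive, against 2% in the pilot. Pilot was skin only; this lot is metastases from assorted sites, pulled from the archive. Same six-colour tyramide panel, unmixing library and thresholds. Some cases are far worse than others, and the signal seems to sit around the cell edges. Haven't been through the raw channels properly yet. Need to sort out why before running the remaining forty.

My best bet is that CD8 from neighbouring T cells is being assigned to tumour cells during segmentation. That fits the edge signal, and nodal or heavily infiltrated metastases would suffer most.

Open about 20 double positives from each of the three worst cases, plus a pilot case, and view DAPI, SOX10 and CD8 with the cell outlines.

- If CD8 forms crescents where lymphocytes touch tumour, it is spillover. Reduce nuclear expansion to 1 or 2 µm, split merged nuclei, and require nuclear SOX10 and CD8 around most of the perimeter.
- If the signal is granular or appears in several raw channels, suspect pigment or archival autofluorescence. Confirm on an unstained section, then unmix with autofluorescence spectra from these tissues.
- If CD8 mirrors another membrane marker, suspect bleed-through or incomplete stripping. Bleed-through shows on that marker's single stain and needs rebalanced fluorophores and a fresh library. If signal appears only in the full sequence with the CD8 primary omitted, strengthen the stripping.

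Avoid simply raising the CD8 threshold, which loses real T cells. If the overlap persists, try membrane-based segmentation, or report CD8-positive area within a SOX10 tumour mask.

Spillover needs only reanalysis, so once it is confirmed you can stain the remaining forty. Check the new settings against a few hand-counted fields, then apply them to the pilot too.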